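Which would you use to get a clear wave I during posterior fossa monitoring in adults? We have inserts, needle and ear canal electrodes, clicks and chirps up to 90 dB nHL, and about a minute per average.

I'd use clicks through the inserts, recorded from an ear canal electrode on the operated side against a needle at Cz. The canal electrode sits closer to the nerve, and loud clicks give a sharp wave I, whereas chirps mainly help wave V, especially at lower levels. A loud chirp can shrink the basal cochlear response that wave I relies on, probably because its low frequencies excite the base ahead of its high ones.

1. Start with 100 microsecond clicks at 80 dB nHL, going to 90 if needed, and mask the other ear about 40 dB lower.
2. Use alternating polarity to cancel artefact and cochlear microphonic. If that blurs the peak, try rarefaction alone.
3. Stimulate at about 17.1 per second for roughly 1000 sweeps a minute. Drop to 11.1 if wave I is weak.
4. Filter at 100 to 3000 Hz with a 15 ms window, keeping impedances balanced and below 5 kΩ.
5. Run a second channel from Cz to a mastoid or preauricular needle, which preserves wave V monitoring if the canal electrode fails.

Check for wax first, seal the ear against prep fluid, and take your baseline after positioning. If wave I disappears, check for a kinked tube or displaced insert while alerting the surgeon, because cochlear ischaemia looks similar.

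If high-frequency hearing loss leaves no usable wave I, follow wave V, trying the chirp if that is also poor, or ask about recording directly from the exposed nerve.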